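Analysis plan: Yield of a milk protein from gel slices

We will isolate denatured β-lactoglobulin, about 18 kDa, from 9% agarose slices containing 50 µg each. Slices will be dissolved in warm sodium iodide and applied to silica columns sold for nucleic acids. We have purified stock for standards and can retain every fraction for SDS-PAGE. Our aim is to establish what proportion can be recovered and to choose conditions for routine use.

Protein from iodide-melted agarose can bind silica well yet fail to elute, so an empty flow-through does not demonstrate good recovery. Our main variable will therefore be 1% fresh β-mercaptoethanol added before heating. Supplying reductant only in the eluent is insufficient. Oxidative crosslinking is the inferred cause, and the size of the benefit is uncertain, so matched slices will be processed with and without it.

Each slice will receive 10 volumes of 7.5 M NaI and 4 volumes of 3.75 M NaCl, giving 5 M and 1 M respectively, with 0.6% agarose. We will adjust to just below pH 5, which modestly helps proteins this small. After heating only until dissolution, we will load in portions, rinse with absolute ethanol, and elute with 0.1% SDS in 20 mM Tris, pH 8.

Equal proportions of input, desalted flow-through, rinse and eluate will be quantified against an input dilution series. Recovery will be eluate divided by input. Flow-through losses will prompt more salt or lower pH, whereas unaccounted protein will prompt a check of the reductant.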